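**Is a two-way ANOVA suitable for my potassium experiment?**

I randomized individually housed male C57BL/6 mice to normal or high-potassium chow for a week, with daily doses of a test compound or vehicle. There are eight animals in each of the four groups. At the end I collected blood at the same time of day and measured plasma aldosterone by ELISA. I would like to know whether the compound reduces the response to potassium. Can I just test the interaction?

**Accepted answer**

Yes, the interaction is the right test.

Male mice can be a problem when their adrenals are removed, cut up and stimulated outside the body. There, a 90-minute change from 3 to 5 mM K+ about doubles Cyp11b2 mRNA in female tissue but seems to do nothing in male tissue, though data are scarce. You delivered potassium in the food of living animals, and both sexes raise aldosterone under those conditions. Your males are suitable, so carry on as planned.

1. Check that the samples fall within the ELISA's working range, and average duplicate wells so that each mouse supplies one number.
2. Take logarithms of the concentrations. Hormone values usually spread out as their mean rises, and this scale lets you compare fold responses.
3. Fit a model containing diet, treatment and their interaction. Look at the residuals for marked skew or unequal variance.
4. Estimate the diet effect in vehicle animals. As in any inhibition experiment, you want to see that the stimulus worked.
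5. Using the group means of the logged values, calculate the interaction as (high potassium minus normal, with compound) minus (high potassium minus normal, with vehicle).
6. Back-transform that estimate and its 95% confidence interval. The result is the fold response under compound divided by the fold response under vehicle. An interval entirely below one supports a blunted response.
7. Plot every animal in all four groups, so readers can see whether the compound also changed aldosterone on normal chow.

If the interval is wide and includes one, describe the result as inconclusive, because interactions are estimated less precisely than main effects. State that your conclusion concerns plasma aldosterone in male mice at this dose and duration. You do not need a new cohort to make this analysis valid.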